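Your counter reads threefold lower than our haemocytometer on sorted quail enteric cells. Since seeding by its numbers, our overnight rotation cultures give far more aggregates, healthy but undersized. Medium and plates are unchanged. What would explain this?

The counter is probably missing small cells, so you're seeding about three times your previous density. Sorted enteric cells can fall below default size or brightness thresholds. Overseeding would explain both changes, because above roughly 0.5 million per ml these cells tend to form smaller, far more numerous aggregates. Possibly many clusters start at once, use up the free cells and then fuse poorly. Your threshold may differ, so check both the counts and the effect of density.

- Check the counter's image for unmarked cells, if it provides one. Lower the minimum diameter to about 4 to 5 µm, refocus and confirm that debris is excluded.
- Compare the calculations, including the trypan blue dilution factor and live versus total counts.
- Make sure the sample is within range. Many image counters become unreliable below about 100,000 cells per ml, so concentrate dilute sorts.
- Consider whether the manual count includes debris. Acridine orange with propidium iodide will identify live nucleated cells.

Next run, count one well-mixed suspension both ways and seed wells by each number, keeping volume, rotation speed and culture time identical. If the haemocytometer wells return to fewer aggregates of normal size, density explains it. If both stay small, check the actual shaker speed and any changes in digestion or sorting.

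Until the methods agree across two or three preparations, seed by haemocytometer, since your protocol was established with it. Avoid simply multiplying by three, because the fraction missed can vary between sorts.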